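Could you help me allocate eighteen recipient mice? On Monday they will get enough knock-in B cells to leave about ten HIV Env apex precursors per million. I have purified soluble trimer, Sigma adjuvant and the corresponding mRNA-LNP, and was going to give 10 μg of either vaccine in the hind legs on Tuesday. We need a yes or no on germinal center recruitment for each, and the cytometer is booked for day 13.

A quick answer from leg injections could be a false "no" for your protein. In this adjuvant, a dose of apex trimer that primes rare cells intraperitoneally may do almost nothing intramuscularly.

Assign six mice to intraperitoneal protein and harvest their spleens. Base your protein verdict on them. Give six intramuscular mRNA and the last six intramuscular protein, taking inguinal nodes from both. That final group checks whether your trimer shares this route sensitivity, whose generality is unknown. If only the intraperitoneal protein works, your answer for the protein is still yes.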